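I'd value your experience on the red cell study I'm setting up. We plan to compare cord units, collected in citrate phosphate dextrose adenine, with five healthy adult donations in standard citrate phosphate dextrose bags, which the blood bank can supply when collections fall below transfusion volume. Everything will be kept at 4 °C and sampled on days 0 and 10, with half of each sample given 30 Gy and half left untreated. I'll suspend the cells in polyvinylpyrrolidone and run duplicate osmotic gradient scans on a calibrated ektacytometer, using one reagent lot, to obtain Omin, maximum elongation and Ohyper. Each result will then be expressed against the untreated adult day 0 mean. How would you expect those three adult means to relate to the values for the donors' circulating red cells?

I'd expect all three means to be close to those of the donors' circulating cells, so they should make a sound adult reference.

The thing I'd pause over is the bag, particularly as these are short collections. A standard bag holds about 63 ml of anticoagulant for 450 ml of blood, so a 300 ml draw raises its share from roughly 12% to 17%. The solution is acidic, and the cells will shift a little chloride and water in response. Would that carry through to your scan? It would need to leave a lasting change in what you measure. Omin mainly reflects surface area relative to volume, maximum elongation reflects membrane area and mechanics, and Ohyper reflects hydration. Membrane loss, ATP depletion and substantial cation leakage develop over days to weeks in the cold, and your reference cells have had only hours, with plenty of glucose. You then dilute them heavily in buffered polyvinylpyrrolidone, where water and chloride quickly re-equilibrate, so the modest shift in the bag should largely reverse.

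I'd therefore expect ordinary healthy curves, with Omin roughly 135 to 155 mOsm/kg, maximum elongation around 0.6, and Ohyper within your instrument's normal adult range, since the exact numbers depend on the instrument and medium. Go ahead and express the cord, stored and irradiated results against those day 0 means.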